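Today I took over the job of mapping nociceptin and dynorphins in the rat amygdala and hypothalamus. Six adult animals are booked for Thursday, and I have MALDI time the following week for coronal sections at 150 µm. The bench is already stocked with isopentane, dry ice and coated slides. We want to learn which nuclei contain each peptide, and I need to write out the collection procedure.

Above all, I must heat the brains before freezing them. Isopentane alone would only put the peptidases on hold, leaving me with much weaker dynorphin signals and possibly no nociceptin. Heat stops them for good.

Each whole, fresh brain goes into the evacuated holder of a conductive stabilizer already at 95 °C, at a consistent time within a minute of decapitation. I will let the structure-preserving program finish, then freeze the tissue and bank it at −80 °C. A little flattening and a few voids are acceptable at my pixel size.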